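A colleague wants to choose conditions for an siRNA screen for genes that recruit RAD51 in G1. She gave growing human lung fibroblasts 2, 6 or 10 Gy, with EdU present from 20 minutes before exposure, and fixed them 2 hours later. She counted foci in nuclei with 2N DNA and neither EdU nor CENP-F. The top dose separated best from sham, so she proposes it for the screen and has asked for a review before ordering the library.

Hold the order. Cells irradiated in G2 or mitosis can divide within 2 hours, even after 10 Gy, and their damaged daughters pass all her gates. The screen could end up finding genes that affect division.

She should first run sham and irradiated cultures with vehicle or nocodazole (start at 50 ng/mL), present from 1 hour before exposure until fixation. Confirm that division stops and S/G2 cells still form foci, exclude mitotic and 4N cells, and subtract each matching sham. The screen is justified only if a G1 response survives the block.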